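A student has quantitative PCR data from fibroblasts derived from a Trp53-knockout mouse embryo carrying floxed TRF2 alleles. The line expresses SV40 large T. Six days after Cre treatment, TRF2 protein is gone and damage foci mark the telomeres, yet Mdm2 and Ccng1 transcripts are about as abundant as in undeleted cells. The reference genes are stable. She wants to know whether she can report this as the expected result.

A transcript's abundance arises from the balance of synthesis and decay. For a p53 target, a simple steady-state model is m = (b + kPf)/d. Here b is transcription without p53, P is the amount of p53, f is its active fraction, k is its potency at that gene, and d is the decay constant.

If b, k and d stay constant, the ratio of deleted to control expression is R = (b + kP₁f₁)/(b + kP₀f₀).

Large T lowers f but leaves p53 present. In a line with intact Trp53, prolonged telomere uncapping can probably raise Pf enough to lift R well above one. Predicting flat targets from large T alone would therefore be a mistake.

This student's cells, however, came from a Trp53 knockout. P is zero in both conditions, so R = b/b = 1 however severe the damage.

She should calculate fold change as usual, using 2^(−ΔΔCt), and report that the absence of induction is expected in p53-null cells. Genes with other damage-responsive inputs, including Cdkn1a, could still move, because b need not stay constant for them.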